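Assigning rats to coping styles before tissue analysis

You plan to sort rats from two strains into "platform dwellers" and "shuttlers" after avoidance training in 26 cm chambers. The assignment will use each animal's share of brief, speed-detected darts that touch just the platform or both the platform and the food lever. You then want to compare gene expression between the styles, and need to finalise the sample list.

What can go wrong: The sample list inherits the time window used to label the darts. In rat platform avoidance, taking in a second of track before and after each dart can remove the evidence for a large group difference in one-goal darts and turn up other differences. Darts confined to the platform show that a rat moves fast there, but leave open whether it shuttles.

What to do: Record platform, lever, both or neither for each dart between onset and offset. Repeat with the start 1 s earlier and the end 1 s later. Compare the strains and apply your sorting rule under both versions, listing any rats that switch style.

If assignments disagree: The added track might complete a crossing or might pull in an unrelated visit, so neither list wins by default. Inspect tracks or video for uninterrupted goal-to-goal movement before calling a rat a shuttler. Keep each animal's tissue separate, analyse expression under both assignments, and report both with the changed conclusions marked.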